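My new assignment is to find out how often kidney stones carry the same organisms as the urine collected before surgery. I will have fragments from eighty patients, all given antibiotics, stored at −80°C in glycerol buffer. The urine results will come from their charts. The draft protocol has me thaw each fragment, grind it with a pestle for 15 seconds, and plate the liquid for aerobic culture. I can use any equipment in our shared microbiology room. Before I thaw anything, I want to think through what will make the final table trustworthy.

My table depends on being able to believe a negative stone, and the pestle step will not give me that. With thawed stones, 15 seconds of grinding misses about a quarter of those that grow after bead beating. I would be filing some colonized stones under "urine positive only" and others under "both negative."

Could I dismiss those as trivial cultures? I could not, since a stone can give nothing after grinding and tens of thousands of colony-forming units (CFU) per mL after beating. Nor is the loss confined to one group, as it takes in Gram-negative bacteria, Gram-positive bacteria and yeast. Beating seldom loses a stone that grinding would have found, so the trade is a good one. I need to book a bead mill and work as follows.

1. I will put each thawed fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline.

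2. I will beat it for a single 15-second cycle. On a Bead Ruptor 24 the nominal speed is 8,000 rpm, but that machine is normally set in m/s, so I must confirm both the setting and the unit.

3. For plating, one workable route is to ice the tube for 10 minutes, pulse spin it, and spread 10 µL of supernatant each on 5% blood agar and MacConkey agar.

4. I will incubate the plates for 48–72 hours at 37°C in 5% carbon dioxide and identify everything, even a lone colony. Colonies multiplied by 100 give CFU per mL of supernatant.

5. I will take a buffer-only blank through the whole process. If it grows, I will trace the contamination before interpreting the stones.

When I open the charts, agreement with urine will support an isolate, but disagreement will not be grounds for calling it a contaminant. I should also remember that beating can overlook one member of a mixed culture.

I am striking the pestle step from the draft and beating all eighty stones.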